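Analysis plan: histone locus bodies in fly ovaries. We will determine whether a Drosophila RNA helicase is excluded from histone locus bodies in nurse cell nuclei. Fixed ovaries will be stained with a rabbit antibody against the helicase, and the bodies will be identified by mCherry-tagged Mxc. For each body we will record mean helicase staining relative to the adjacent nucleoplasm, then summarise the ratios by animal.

Interpretation of low ratios will depend on a detection control, because good nucleoplasmic staining does not guarantee detection within nuclear puncta. One p32 antibody stains an overexpressed fusion in chicken cell nucleoplasm yet misses its puncta, for unknown reasons. Whether this extends to fly tissue or endogenous proteins is not established.

We will express a nuclear GFP-helicase fusion that retains the epitopes alongside mCherry-Mxc. These ovaries will receive the same helicase antibody and protocol, with a far-red secondary. After confirming staining of the diffuse fusion, we will select GFP-enriched bodies without viewing the antibody channel, then assess antibody enrichment in them. Anti-GFP or anti-Mxc staining will not be accepted instead, as each tests a different antibody. Entry of the fusion will not count as evidence of endogenous recruitment.

If the antibody follows GFP, negative endogenous staining will be reported as "no detectable enrichment". If the fusion never enters the bodies, we will state that the antibody is unvalidated there. If the antibody misses GFP-positive bodies, we will report recruitment as undetermined and make no claim of exclusion.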